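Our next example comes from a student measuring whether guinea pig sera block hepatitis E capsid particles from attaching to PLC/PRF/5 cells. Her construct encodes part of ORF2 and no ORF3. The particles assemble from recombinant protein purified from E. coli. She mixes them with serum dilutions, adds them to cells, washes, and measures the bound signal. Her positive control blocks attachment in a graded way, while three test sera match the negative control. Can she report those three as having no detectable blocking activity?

Yes, she can. You would hesitate if she were using virus released by PLC/PRF/5 cells, because those particles carry a membrane even when ORF3 is knocked out. Such stocks hide their capsids from antibodies and need 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration. Her particles, however, assembled from purified bacterial protein, so they never acquired an envelope. The PLC/PRF/5 cells serve only as the attachment surface. She needs no detergent step and should report no detectable blocking at the lowest dilution tested.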